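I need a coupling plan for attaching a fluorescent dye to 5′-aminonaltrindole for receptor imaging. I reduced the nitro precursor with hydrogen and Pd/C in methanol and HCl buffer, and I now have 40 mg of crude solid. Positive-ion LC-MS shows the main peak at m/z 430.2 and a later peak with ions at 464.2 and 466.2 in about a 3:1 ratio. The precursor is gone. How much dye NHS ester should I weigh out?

Purify before weighing any dye. Your later peak fits a monochlorinated amine, given its 34 Da gain and 3:1 isotope pair. HCl can supply chlorine even during hydrogenation, probably to the phenol ring, although evidence is limited and the position needs NMR confirmation. This amine can also couple, giving you a second fluorescent ligand.

Remove it by preparative HPLC and confirm that 464/466 is gone. Then start with about 1.1 equivalents of ester, based on purified amine. For future batches, hydrogenate the free base with acetic acid replacing HCl.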